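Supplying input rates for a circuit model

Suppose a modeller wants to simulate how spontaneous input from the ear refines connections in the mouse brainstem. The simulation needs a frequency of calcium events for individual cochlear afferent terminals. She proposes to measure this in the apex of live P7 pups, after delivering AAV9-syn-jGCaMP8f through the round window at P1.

A model inherits any shortfall in its measured inputs. This injection protocol produces roughly an order of magnitude fewer detected transients than inherited GCaMP6, although differences between mouse lines make the factor imprecise. The virus can reveal a near-total loss of activity against identically injected controls, but a model input requires a baseline. Even transgenic counts capture an unknown share of true events, so they should be entered as detected rates. The modeller should record from pups carrying floxed GCaMP6f and NeuroD1-Cre, divide each terminal's count by the recording time, and use those values.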